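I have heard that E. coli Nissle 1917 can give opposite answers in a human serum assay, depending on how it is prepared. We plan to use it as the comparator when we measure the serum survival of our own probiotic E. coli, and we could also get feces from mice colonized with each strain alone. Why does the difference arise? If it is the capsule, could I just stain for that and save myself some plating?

The cause has not been established, so a capsule stain cannot replace the counts. The behavior itself is clear. Nissle from LB is killed by pooled human serum, and Nissle from M9 glucose expands dozens of times over within three hours. Nissle recovered directly from the feces of mono-colonized mice is also resistant. That resemblance doesn't show that the medium and the gut protect it by the same route, and you should not credit the capsule or any other feature in your report.

You can make the screening decision without an explanation.

1. Start both strains in LB and in M9 made with 0.5% glucose and 1 mM thiamine. Give them 24 hours at 37 °C on a shaker.
2. Wash the cells with PBS and resuspend them at 2 × 10⁷ per mL.
3. Pipette 25 µL into 75 µL of pooled serum. Determine colony-forming units straight away and after three hours at 37 °C with no agitation, recording gains as well as losses.
4. Verify that Nissle dies from LB and grows from M9. Should that contrast be missing, investigate the serum activity, inoculum and medium before accepting that anything is sensitive.
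5. For confirmation, collect feces after germ-free mice have carried a single strain for five days. Clear the debris with a slow spin and put the bacteria through the same assay without culturing them. You can store the cells at −80 °C in PBS with 20% glycerol and 0.1% cysteine.

The fecal cells add information because M9 does not reproduce the gut in general. Urease activity, siderophore levels and plasmid loss can all differ between cultures and feces.

Skip the stain and do the plating. If your strain survives after either medium, handle it as potentially serum resistant, whatever the mechanism turns out to be.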